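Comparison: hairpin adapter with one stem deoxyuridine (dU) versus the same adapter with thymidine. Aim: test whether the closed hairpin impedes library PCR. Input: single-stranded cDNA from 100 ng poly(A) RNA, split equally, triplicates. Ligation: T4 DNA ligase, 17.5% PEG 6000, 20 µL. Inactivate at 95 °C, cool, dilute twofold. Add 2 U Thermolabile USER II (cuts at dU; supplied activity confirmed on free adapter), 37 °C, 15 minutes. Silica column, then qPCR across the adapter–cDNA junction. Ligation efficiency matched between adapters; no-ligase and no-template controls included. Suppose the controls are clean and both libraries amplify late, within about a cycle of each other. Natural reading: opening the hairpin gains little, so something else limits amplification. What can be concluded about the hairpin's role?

I have two late libraries within about a cycle of each other. That counts against the hairpin only if one library was open and the other closed, so I need to see what else could make them look alike.

Unequal ligation could hide a benefit, but efficiency was matched, and the input was split equally. Contamination or primer products could give both arms the same late signal, but the clean no-ligase and no-template controls argue against that. Column losses or scarce cDNA could explain the lateness, yet a large benefit from opening should still show as a difference between arms.

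Could PCR denaturation open both hairpins anyway? It would melt them, but an intact stem can refold far faster than a primer binds, so inhibition remains possible. Likewise, the hairpin should re-form on cooling after the 95 °C step. That step precedes USER addition, so it cannot have killed the enzyme.

That leaves whether the dU was actually cut. Activity was confirmed on free adapter, which tells me the enzyme stock works. Here, though, it meets ligated product in a heated ligation mixture diluted only twofold, still holding 8.75% PEG, ligation buffer, denatured ligase and any leftover adapter competing as substrate. The column comes afterwards, so it removes none of this in time. Both uracil excision and backbone cleavage must happen within a stem in 15 minutes. I don't know that this mixture inhibits either step, but nothing measured shows that they approach completion.

Would incomplete cutting matter enough? Suppose opening makes a molecule ten times more likely to be copied. Cutting just 10% would give 0.9 + 1.0, or 1.9 times the signal, which is less than one cycle. A strongly inhibitory hairpin with poor cleavage therefore predicts the same result as a harmless hairpin, and none of the controls separates them.

So I can conclude only that this USER treatment gave little benefit, and the hairpin's role remains unresolved. I would repeat the comparison with both arms column-purified before digestion in the recommended buffer, and confirm cleavage of the ligated product on a denaturing gel, using a defined-length cDNA processed alongside. If that product is mostly cut and the libraries still amplify together, I will look elsewhere for the limitation.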